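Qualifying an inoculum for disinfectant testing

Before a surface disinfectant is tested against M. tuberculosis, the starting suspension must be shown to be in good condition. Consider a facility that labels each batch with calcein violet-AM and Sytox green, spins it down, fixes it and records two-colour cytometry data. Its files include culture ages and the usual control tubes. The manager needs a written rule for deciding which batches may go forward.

An acceptance rule depends on knowing how a healthy batch reads. Exponentially growing cells should be about 90–95% calcein-only, with 0–5% Sytox-only. Calcein enters readily and both stains withstand fixation, so neither step warrants an allowance.

A lenient pass mark of 60% would admit aged suspensions. Expect roughly 70–80% calcein-only at a week and 60% at a week and a half. Because the displaced cells are mainly double-positive, neither Sytox-only counts nor plating will reliably expose the change.

Define the gates before applying any limit. Unstained cells supply the calcein cutoff. A young, untreated sample carrying both dyes supplies the Sytox edge, which must enclose its whole live cluster, including background green fluorescence. Stained, heat-killed cells define the dead region.

Then adopt a provisional requirement of about 90% calcein-only and at most 5% Sytox-only. When a batch fails, review its gates and age first. Since the underlying evidence covers only one virulent strain, confirm these limits on several fresh local cultures before making them binding.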